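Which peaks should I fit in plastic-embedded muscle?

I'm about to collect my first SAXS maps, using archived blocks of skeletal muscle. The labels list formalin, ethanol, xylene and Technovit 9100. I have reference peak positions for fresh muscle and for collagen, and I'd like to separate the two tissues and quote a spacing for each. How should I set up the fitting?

Plan on fitting only the equatorial myofibril peaks. That resin takes away collagen's D-period peaks, so a collagen-based mask will miss connective tissue. You might guess the opposite from collagen's strength, or from ethanol alone, which wipes out the muscle peaks instead. Nobody knows why embedding does this, but it isn't evidence of disease or missing collagen.

Sum your meridional and equatorial profiles separately and see what is there. The (1,0) and (1,1) peaks are broadened and sit at about 1.4 times native q, where fresh-tissue windows miss or mislabel them. Try multiplying your reference positions by 1.4 as starting values, fit two Gaussians, and check that q(1,1)/q(1,0) is near 1.73.

The evidence comes from a small amount of bovine muscle, so test your protocol before the main run. Scan fresh, ready-to-embed and embedded pieces of one muscle, with visible connective tissue, wide q coverage and your real thickness and exposure.

Use the archive for muscle spacings labelled as processing-altered, and get near-native values from new formalin-fixed tissue, unembedded and sealed against drying.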